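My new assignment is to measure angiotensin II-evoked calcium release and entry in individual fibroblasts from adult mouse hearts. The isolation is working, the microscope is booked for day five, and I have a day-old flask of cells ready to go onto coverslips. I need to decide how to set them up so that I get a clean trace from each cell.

My instinct is to spread them thinly for easy outlining, but by day five that would give me myofibroblast-like cells with weaker release and perhaps no measurable entry. I need more than about 300 cells/mm² locally. I will therefore seed 10,000 pre-plated cells as a 10 µL drop, at most 6 mm wide, on dry glass, keep it humidified, and top up with medium after one to two hours. Then I will image inside the crowded patch. The target is only lightly tested, so I will verify entry in my controls.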